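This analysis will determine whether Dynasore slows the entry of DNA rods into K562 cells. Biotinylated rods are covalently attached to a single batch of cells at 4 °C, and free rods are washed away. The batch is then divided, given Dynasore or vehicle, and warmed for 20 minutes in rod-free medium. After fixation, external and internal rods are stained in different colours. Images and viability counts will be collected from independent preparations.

The primary outcome will be internal signal relative to vehicle. That comparison can mislead when cells meet an inhibitor before the particles attach, because pretreatment can lower binding even through synthetic anchors, leaving less material available to enter. Here, attachment and washing are complete before the batch is divided. Both arms begin with the same covalently held load, and the medium supplies no more rods. The drug cannot have changed how many attached, so the ordinary comparison is appropriate without a binding adjustment.

We will subtract background measured in stained cells without rods and average the internal signal per cell. For each preparation, percentage inhibition will be 100 × (1 − treated internal / vehicle internal). We will report the mean and confidence interval across preparations, together with viability.

A reduction in healthy cells will be read as slower entry. External signal will be reported against its own vehicle value and may be higher with Dynasore, since rods that fail to enter remain outside. The conclusion will be stated in terms of Dynasore-sensitive uptake.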